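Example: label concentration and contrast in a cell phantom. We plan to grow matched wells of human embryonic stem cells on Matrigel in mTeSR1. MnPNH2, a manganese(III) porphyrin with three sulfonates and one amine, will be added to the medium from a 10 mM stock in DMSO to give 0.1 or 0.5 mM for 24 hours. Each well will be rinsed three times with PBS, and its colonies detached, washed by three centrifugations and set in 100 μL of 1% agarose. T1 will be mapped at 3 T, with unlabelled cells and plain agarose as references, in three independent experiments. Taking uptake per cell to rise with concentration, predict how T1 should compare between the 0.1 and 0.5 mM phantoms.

What T1 responds to here is the manganese that water can reach in the phantom. The increase in 1/T1 roughly follows uptake per cell multiplied by the number of cells recovered. The washes should remove nearly all free porphyrin, but each phantom contains whatever remains of one well, so I need the wells to stay matched during labelling.

Could the label kill the cells? Manganese is tightly held in the porphyrin, so I am more concerned about its solvent. A 10 mM stock gives 1% DMSO at 0.1 mM and 5% at 0.5 mM. Embryonic stem cells should largely survive a day in 1%, but a day in 5% is likely to cause substantial death and detachment, and the rinses will discard those cells.

Would that outweigh the extra uptake? If uptake rose fivefold, losing 80% of the cells would cancel it. If it only doubled, losing half would suffice. Such losses are plausible, and a phantom with few cells would resemble plain agarose however well they were labelled.

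I therefore expect the 0.1 mM phantom to have a shorter T1 than the references, while the 0.5 mM phantom will probably fall well short of the expected further shortening and may have a similar or longer T1. The exact order depends on cell recovery. I would use an aqueous or more concentrated stock if solubility allows, match DMSO across wells at about 0.5% or less, and embed equal numbers of viable cells. Then 0.5 mM should give the shorter T1.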